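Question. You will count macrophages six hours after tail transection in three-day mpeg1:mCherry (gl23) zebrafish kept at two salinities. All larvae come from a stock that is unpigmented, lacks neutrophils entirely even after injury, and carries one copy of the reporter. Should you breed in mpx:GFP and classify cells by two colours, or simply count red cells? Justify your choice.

Model answer. Relying on one marker is risky wherever other cell types can express it, because they are mistaken for the target. Fly lines meant to destroy only salivary glands can kill whole larvae, probably through activity in other tissues. In ordinary gl23 larvae, some wound neutrophils are red and inflate the macrophage count, so one adds mpx:GFP and scores uniform double-positives as neutrophils.

That error requires neutrophils, however, and this stock has none. The cross would cost a generation and reveal nothing to subtract. Count red cells in a consistent region, from the vascular loop to the wound edge, and compare the salinities directly.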